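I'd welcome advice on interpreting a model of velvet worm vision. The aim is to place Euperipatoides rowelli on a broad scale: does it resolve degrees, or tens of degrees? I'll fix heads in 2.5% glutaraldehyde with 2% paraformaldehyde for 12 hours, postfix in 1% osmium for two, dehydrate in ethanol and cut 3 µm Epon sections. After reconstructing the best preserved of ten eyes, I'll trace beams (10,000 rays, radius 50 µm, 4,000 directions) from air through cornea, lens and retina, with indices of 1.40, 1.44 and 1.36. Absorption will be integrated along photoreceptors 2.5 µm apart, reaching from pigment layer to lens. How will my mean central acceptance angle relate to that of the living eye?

Let's put the sources of blur side by side, assuming roughly a 100 µm aperture and a focal length of 100 to 200 µm. Receptors 2.5 µm apart then subtend about 1°, our 4,000 directions fall 2 to 3° apart, and our rays are about 1 µm apart. Provided the beam covers the pupil, sampling is adequate.

Most refraction occurs at the cornea, where the index jumps by 0.40, against 0.04 and 0.08 internally. Our receptors begin directly behind the lens, so they absorb light while the beam is still tens of micrometres wide. A blur of 30 to 60 µm corresponds to roughly 10 to 35°, and the living eye shares that geometry.

Could processing dimples mislead us? A local corneal tilt of 10° deflects rays by about 3°, and only over that patch, while pigment dimples merely alter a few receptor lengths. Even 5° of added blur, combined in quadrature with 25°, gives 25.5°. Changing the category would take gross deformation, which we would see when choosing among ten eyes.

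We might also have roughly 5 to 15% linear shrinkage. Uniform shrinkage preserves ray angles, while uneven shrinkage could shift the focus enough to change our answer by several degrees. We would need a severalfold error to confuse the two scales.

So we should expect the mean central acceptance angle to approximate that of the living eye, roughly within a few tens of percent. That is good enough for your classification, and the likely answer is tens of degrees.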